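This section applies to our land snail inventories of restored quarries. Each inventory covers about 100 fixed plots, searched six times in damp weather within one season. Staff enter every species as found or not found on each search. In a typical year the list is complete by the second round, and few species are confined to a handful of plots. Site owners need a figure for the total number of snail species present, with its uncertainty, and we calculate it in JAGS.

Work out how complete the inventory is before interpreting any convergence statistic for richness. In our setup, the most complete inventories produce the worst R-hat values, so simply rerunning until they pass can waste days.

1. Pad the table with never-recorded species and fit a pilot community occupancy model. Each species has a binary inclusion indicator, and their sum is richness N. The padding leaves room for undiscovered snails.

2. Assign Beta(0.001, 1) to inclusion probability and normals with standard deviation 2.25 (JAGS precision about 0.2) to logit-scale community means. These choices discourage absurdly long intervals.

3. Calculate [1 − ψ(1 − (1 − p)^J)]^S for many community draws of occupancy ψ and detection p, with S plots and J searches. The mean is the expected share undiscovered, which determines what follows.

4. When that share is negligible, be ready for R-hat above 1.5, possibly infinite, because the indicators change state very slowly. Initialize them differently in each chain and read the N traces individually, since chains parked at the observed count look deceptively exact. Evaluate hyperparameters separately, as they usually converge anyway. Record unresolved sticking in the owner's report. Recheck this behavior if you change sampler, prior or parameterization.

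5. When the share is above about 15–20%, report that species may remain undiscovered. Such fits generally mix well, but their totals are imprecise and frequently too large.

6. Enlarge the padding until the highest tenth of the range from minimum sampled N to the ceiling contains less than 1% of draws, so that an arbitrary limit does not shape the answer. A known regional pool can serve as the cap instead.

7. Try alternative priors and predictors, such as soil calcium, because leaving out a relevant one can produce a tight underestimate.

8. Review the lower tail of detectability. An overly heavy tail inflates N even in good inventories, and an overly light one deflates it. No diagnostic excludes snails that our searches almost never reveal.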